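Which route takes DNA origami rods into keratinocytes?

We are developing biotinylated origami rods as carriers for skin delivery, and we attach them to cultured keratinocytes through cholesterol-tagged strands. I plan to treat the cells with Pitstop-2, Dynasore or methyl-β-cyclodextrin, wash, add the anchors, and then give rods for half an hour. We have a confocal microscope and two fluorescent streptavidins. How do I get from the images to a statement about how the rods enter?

Reading the drop in internal fluorescence as the percentage of entry blocked could credit a pathway with rods that never attached. Inhibitor pretreatment can reduce binding, even through a synthetic anchor. Nor must excluded rods pile up outside, since binding from the medium continues and there is no fixed total. Plan for both signals to fall.

1. Titrate each drug while watching attachment and cell health. For Pitstop-2, try 10 µM, bearing in mind that 20 µM can stress cells and disrupt binding.

2. Use one buffer and one order of additions throughout. Check anchor loading with a fluorescent complementary strand.

3. Fix, saturate the external rods with one streptavidin, permeabilise, and apply the other. An unpermeabilised sample should show almost no second colour.

4. Subtract background and work per cell. Calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. Never compare raw intensities between dyes.

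5. Compare I with S, which is the step that matters most. If I is much lower, entry is probably impaired. If they are similar, lost attachment could explain everything.

6. Use I/S only as a rough guide, because uptake does not scale proportionally with binding. Vary the rod or anchor dose in vehicle-treated cells and plot internal against surface signal. Look for drug-treated cells falling below that curve.

7. Before naming a route, repeat with click anchors and with unanchored rods, and measure binding at 4 °C, where endocytosis largely stops. Cyclodextrin especially needs this, as it may interfere with cholesterol anchoring.

The evidence for binding loss is limited to nanospheres on endothelial cells, its cause is unknown, and some of these controls rest on reasoning alone. Your keratinocytes might rank the drugs differently or even accumulate rods outside, and your surface channel will tell you whether they do the latter.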